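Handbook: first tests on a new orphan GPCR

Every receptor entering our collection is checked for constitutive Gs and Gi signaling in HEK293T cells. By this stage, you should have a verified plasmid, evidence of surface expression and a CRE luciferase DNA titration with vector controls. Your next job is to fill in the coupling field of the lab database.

Most people use one forskolin concentration, where opposing Gs and Gi activities can cancel despite ample reporter range.

1. Titrate at 0, 5 and 50 µM, adjusted for your cells, because increasing forskolin shifts detection from Gs toward Gi.
2. Divide by treatment-matched vector to isolate the receptor's contribution.
3. Add pertussis toxin at the middle concentration, since uncoupling Gi/o unmasks Gs.
4. Separately, compare Gαs/olf knockouts with parental cells to unmask Gi, checking that forskolin still works.
5. Enter "none detected" only when all conditions are flat and reference receptors respond, because one flat curve excludes neither pathway.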